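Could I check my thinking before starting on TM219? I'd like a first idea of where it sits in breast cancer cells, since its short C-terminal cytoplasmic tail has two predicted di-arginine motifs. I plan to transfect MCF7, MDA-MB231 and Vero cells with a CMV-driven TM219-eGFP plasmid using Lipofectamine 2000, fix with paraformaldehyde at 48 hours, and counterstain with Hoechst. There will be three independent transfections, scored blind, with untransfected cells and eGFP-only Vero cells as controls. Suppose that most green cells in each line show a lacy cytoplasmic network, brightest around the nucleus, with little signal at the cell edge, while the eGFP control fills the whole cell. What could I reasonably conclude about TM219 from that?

You could reasonably conclude that tagged TM219 sits mainly in the endoplasmic reticulum (ER) in all three lines, which makes the ER a good first guess for the native protein. A lacy network that is densest around the nucleus is the classic ER pattern, and free eGFP doesn't produce it. A mainly surface protein would outline the cell, while a Golgi protein would form a compact patch beside the nucleus.

I do wonder whether the tag or the strong promoter could have put it there. Di-arginine motifs don't need a free C-terminus, though, so they can still work with eGFP attached. If the tag masked them, or excess protein saturated retrieval, you would expect escape towards the surface, which is the opposite of your pattern. That leaves poor folding or assembly, which can hold a membrane protein in the ER. Imaging alone can't exclude that, but eGFP folds independently, and the location is the one the sequence already suggested. For a first look, it isn't a reason to change the plan. Seeing the same network in your dimmest cells would also argue against simple overload.

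So I'd go ahead, and describe the result as a predominantly ER-like distribution of TM219-eGFP, with little detectable at the surface. A calnexin co-stain would confirm the compartment, and mutating the arginines would be the natural next step for learning whether they keep it there.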